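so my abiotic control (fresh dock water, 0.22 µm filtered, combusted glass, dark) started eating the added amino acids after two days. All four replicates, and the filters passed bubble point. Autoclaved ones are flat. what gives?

Most likely your control is alive. Roughly a tenth of the bacteria in coastal water can be small or slender enough to pass an intact 0.22 µm filter, depending on the membrane. With no grazers and added amino acids, they can grow to matter in about two days. The bubble point only shows that the membrane is sound. The lag, the agreement among all four replicates and the flat autoclaved bottles all fit.

In order of likelihood, I'd consider these:

- Small cells passed the filter. Two passes through 0.1 µm will greatly reduce them, but some pass even that, so only a kill step is dependable over several days.
- Cells got in after filtration, from shared tubing, the receiver or anything else that the autoclaved set didn't touch afterwards. Sterilise the whole downstream path, and filter the amino acid stock too if it went in before autoclaving.
- Dissolved enzymes passed the filter and were destroyed by autoclaving. This fits poorly, because they should act from the start.

The quickest check is to stain the current bottles with SYBR Green and count by cytometry or microscopy, alongside the autoclaved ones and a time-zero sample or fresh filtrate. Set the cytometer threshold low enough to catch dim cells, and use a 0.02 µm Anodisc for slides, since 0.2 µm membranes can miss the smallest cells. Expect cells even in fresh filtrate, so it is a rise above that count that confirms growth. To find their source, run autoclaved seawater through the same rig and incubate it with amino acids. If that stays flat, they came through the filter with the dock water.

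For the next run, I'd filter and then autoclave, adding sterile amino acids after cooling. If heating changes the chemistry too much, use 0.1 µm filtrate with about 2% formaldehyde for radiotracer work. Formaldehyde reacts with amino acids, so for concentration measurements use unpoisoned 0.1 µm filtrate, keep it within 24-48 hours, and count cells at both ends.

For this run, use the autoclaved set as your abiotic control, and don't subtract the filtered bottles' later losses from your live samples.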